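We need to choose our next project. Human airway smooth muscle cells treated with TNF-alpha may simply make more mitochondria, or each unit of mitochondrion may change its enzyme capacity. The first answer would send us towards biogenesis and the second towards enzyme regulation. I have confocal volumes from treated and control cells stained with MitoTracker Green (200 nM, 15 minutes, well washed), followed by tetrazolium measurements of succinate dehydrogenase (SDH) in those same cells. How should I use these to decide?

Postpone the decision until you have new rates, because yours are probably underestimates. That staining can reduce maximal SDH activity even after washing, and an artificial electron carrier gives no protection. You cannot assume that treated and control cells lose the same proportion, so a dye effect could pass for enzyme regulation.

1. Assay unlabelled sister cultures from both conditions. This gives native capacity and the bias in each, for which no general correction exists.
2. Label fresh adherent cultures with matrix-targeted GFP, which appears to spare activity. Use CellLight Mitochondria-GFP at the manufacturer's dose in growth medium for 24 hours at 37 °C. Wash with PBS and remove serum for 48 hours, timing treatment identically across dishes.
3. Expect roughly 60% to express it. Take 0.5 µm confocal slices through evenly labelled, non-overlapping cells. Deconvolve, threshold and calculate volume density as mitochondrial volume over cell volume.
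4. Start the reaction at 22 °C with 0.1 M phosphate buffer, pH 7.4, containing 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA. Verify saturation by titration. If you permeabilise, about 10 mM succinate is enough.
5. Measure calibrated optical density (OD) outside the nucleus at 570 nm every 15 seconds. Fit the linear phase of about eight minutes and deduct the succinate-free slope.
6. Convert using rate = (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × optical slice thickness in cm), having confirmed that OD scales with thickness. Divide each rate by that cell's volume density.
7. Since GFP has had little validation, check in each condition that 20–30 labelled, imaged cells match a similar number of unlabelled cells in activity.

Do not pool old and new volumes, as GFP can yield higher densities than MitoTracker. If treatment raises density while activity per mitochondrial volume holds steady, pursue biogenesis. If activity per volume shifts, investigate the enzyme's amount and regulation. Both may happen, and neither tells you the cells' actual respiration rate.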